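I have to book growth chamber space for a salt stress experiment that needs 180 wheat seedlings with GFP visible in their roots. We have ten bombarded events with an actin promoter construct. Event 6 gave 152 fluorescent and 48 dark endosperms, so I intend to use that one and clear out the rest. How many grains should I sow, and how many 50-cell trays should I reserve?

Your counts all come from endosperm, whereas your experiment depends on roots. In bombarded wheat, a bright grain can produce a dark seedling despite a constitutive promoter, and even a near-perfect 3:1 event can behave this way. The shortfall averages about a tenth, suggesting 200 positive grains, or four trays, before germination losses. That figure is provisional, because it rests on narrow evidence, and while many events lose almost nothing, a few lose everything. Extra trays would not rescue those.

1. Keep all ten events for now.
2. From each, germinate the embryo halves of about 30 bright grains and some dark ones, recording endosperm and root fluorescence for each grain.
3. Calculate p, the fraction of seedlings from bright grains whose roots glow. Even 30 matches out of 30 leaves a failure rate of up to about 10% plausible.
4. Retain several events with high p. Sow at least 180/p positive grains, divided again by the germination rate, and book one tray per 50.
5. Confirm root fluorescence before assigning seedlings to salt treatments.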